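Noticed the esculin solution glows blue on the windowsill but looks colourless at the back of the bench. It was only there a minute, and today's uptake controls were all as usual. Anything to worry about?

No, that's just what esculin does. It absorbs near-ultraviolet light and emits blue, so daylight at the window makes it glow, while ordinary room lighting has too little ultraviolet to show much. A minute on the sill won't have caused any meaningful bleaching, and your normal controls confirm that the solution is working.

Carry on using it, and keep it in foil or an amber tube between experiments, since prolonged light exposure can degrade it.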